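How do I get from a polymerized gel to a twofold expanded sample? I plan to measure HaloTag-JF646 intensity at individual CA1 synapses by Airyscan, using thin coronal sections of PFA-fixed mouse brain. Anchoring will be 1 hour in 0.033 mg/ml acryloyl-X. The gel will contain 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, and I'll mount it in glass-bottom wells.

Best answer: Start by asking what keeps your signal in place. Your label has no attachment of its own to the support, and a passenger like that stays only as long as its carrier does. Treatments that cut or unfold the carrier can therefore remove what you came to measure.

Your carrier is the tagged protein, and the protease or hot SDS in standard protocols acts on protein. JF646 could remain covalently bound to HaloTag while both leave the gel. You would underestimate synaptic content by an unknown amount.

Fortunately, twofold expansion with your recipe can work without softening. After polymerizing for 1 hour at 37°C, trim the gel and put it straight into pure water. Give it three 1-hour washes at room temperature. There's no need to restrain it with PBS, since intact sections in this gel reach only about twofold.

Experience varies between labs, and thick slices in a different recipe typically crack or deform in water, for reasons not yet isolated. Keep your recipe together and run one section ahead. Expand the rest if it stays undamaged, its landmark distances roughly double, and matched regions keep their summed fluorescence after background subtraction.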